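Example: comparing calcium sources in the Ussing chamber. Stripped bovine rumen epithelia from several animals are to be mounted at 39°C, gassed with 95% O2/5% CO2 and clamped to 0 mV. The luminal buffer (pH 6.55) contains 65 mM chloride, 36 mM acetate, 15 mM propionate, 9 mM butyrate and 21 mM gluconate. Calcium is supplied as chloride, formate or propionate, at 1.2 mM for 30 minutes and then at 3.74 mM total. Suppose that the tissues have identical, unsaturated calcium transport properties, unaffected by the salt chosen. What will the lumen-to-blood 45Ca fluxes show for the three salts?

If this comparison misled you despite healthy tissues and matched total calcium, the hidden step would be complexation, since transport depends on free Ca2+. Formate and propionate both bind calcium more than chloride does. However, even at 3.74 mM calcium, the salt contributes at most about 7.5 mM anion to a buffer already containing 60 mM short-chain fatty acids and 21 mM gluconate. With association constants of roughly a few per molar, that addition changes free calcium by about 1 to 3%. A discernible flux difference would probably need ten percent or more. The background ligands bind a substantial share, but they do so almost equally for all three salts.

The concentration step could also mislead if unlabelled calcium dilutes the tracer and you keep using the original specific activity. That would hide the rise in flux, but it would affect all three salts alike, and using each period's own specific activity avoids it.

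Expect essentially the same lumen-to-blood flux for chloride, formate and propionate at each concentration. Once the fluxes settle, each should rise about 3.1-fold between 1.2 and 3.74 mM, because transport is unsaturated and the free fraction barely changes.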